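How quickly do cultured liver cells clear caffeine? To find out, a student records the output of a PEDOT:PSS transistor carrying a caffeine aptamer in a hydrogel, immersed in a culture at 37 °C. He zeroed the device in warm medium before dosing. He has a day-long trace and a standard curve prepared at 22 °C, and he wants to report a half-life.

Such a trace arises because neutral caffeine reshapes a layer of charged DNA, changing its capacitance and hence the effective gate voltage. Compaction reduces the output, and extension increases it.

**1. Can his standard curve support a half-life?**

It cannot yet. The free aptamer may fold differently at 37 °C, so binding may give a weaker, opposite or absent signal. Clearance could then resemble accumulation or no metabolism at all. Zeroing removes only an offset.

**2. How should he obtain the half-life?**

He should run triplicate standards on that device in cell-free medium at 37 °C, alongside a nonbinding control. He fits the signed change to S = Smax·c/(K + c), obtaining the plateau Smax and half-saturation concentration K. Unsaturated readings then give concentrations through c = K·S/(Smax − S). If ln c falls linearly with time, with slope −k, the half-life is 0.693/k.

**3. What if the warm standards produce no response?**

The trace then cannot yield a half-life, although calorimetry may still show binding. He should screen candidates across temperatures and repeat the experiment with one that responds reliably around 37 °C.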